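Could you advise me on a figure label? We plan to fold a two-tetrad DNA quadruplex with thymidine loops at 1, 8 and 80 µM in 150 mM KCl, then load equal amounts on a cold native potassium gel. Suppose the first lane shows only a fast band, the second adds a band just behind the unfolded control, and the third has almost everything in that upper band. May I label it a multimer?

Yes. Position would be weak evidence by itself, because certain thymidine-loop DNAs that form two-tetrad monomers also trail unfolded strands on these gels. In your case, though, the upper band replaces a fast band of the same DNA as the folding concentration rises, with potassium and loading held constant. That is how strand association behaves. Show the three lanes together, print the concentrations above them, and mention the changing shares in the legend. Then label the lower band as monomer and the upper band as multimer.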